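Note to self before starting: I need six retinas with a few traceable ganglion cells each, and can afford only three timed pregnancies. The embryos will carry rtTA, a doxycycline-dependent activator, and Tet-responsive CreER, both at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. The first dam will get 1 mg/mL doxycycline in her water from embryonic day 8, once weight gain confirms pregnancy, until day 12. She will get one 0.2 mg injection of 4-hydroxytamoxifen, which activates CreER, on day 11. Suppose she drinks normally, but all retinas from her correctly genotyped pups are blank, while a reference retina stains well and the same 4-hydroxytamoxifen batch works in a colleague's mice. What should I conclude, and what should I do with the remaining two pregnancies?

The reference retina clears the stain, and the colleague's result clears the drug batch, but neither shows that these embryos made CreER. If eight or so retinas are all blank, the mean is probably below 0.4 labeled clones each, so reaching a few requires around a tenfold gain. An unchanged repeat would probably waste a litter.

Too little doxycycline seems unlikely. Drinking about 4 mL daily supplies roughly 150 mg/kg, a standard inducing dose, and the drug crosses the placenta. Three days should also be ample for accumulating protein from a responsive promoter.

The injection is a stronger suspect, since 0.2 mg is only about 7 mg/kg and acts for roughly a day. However, the day 11 retina has thousands of progenitors, so even one recombination per thousand should show with a sensitive reporter. Well-expressed CreER would plausibly achieve that. Raising the dose fivefold would risk the pregnancy and do little if the enzyme is missing.

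That points to whether the promoter was still responsive on day 8. Embryonic DNA is heavily methylated anew around implantation, roughly days 4.5 to 6.5, and Tet-responsive promoters are known to be prone to silencing when idle. Rosa26 keeps its own promoter active but need not protect an inserted one. Waiting for weight gain leaves the Tet promoter unused throughout that window, so silencing gets a head start of several days, and later doxycycline may not reverse it. Transcription established beforehand could keep it open.

The best reading is insufficient recombination, with early silencing the leading explanation, though only moderately favored over a weak pulse and not demonstrated. Start the second dam on 1 mg/mL doxycycline the morning the plug is found and continue through day 12, keeping the 0.2 mg injection on day 11. Treating a dam that proves not to be pregnant costs little. Delay the third mating until those retinas are stained. Sparse labeling means repeating the schedule if more retinas are needed, crowding means lowering the 4-hydroxytamoxifen, and another blank means keeping early doxycycline while raising the injection to about 1 mg.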